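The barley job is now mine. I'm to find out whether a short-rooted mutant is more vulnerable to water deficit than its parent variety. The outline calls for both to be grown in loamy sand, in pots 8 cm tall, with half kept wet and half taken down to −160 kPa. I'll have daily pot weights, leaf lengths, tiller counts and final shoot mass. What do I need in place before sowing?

Ordinarily I'd compare dry-to-wet ratios and blame any extra loss in the mutant on water. The flaw is that this much drying can about triple the penetration resistance of loamy sand, and equivalent resistance stunts young wheat with no lack of water or nitrate. I should allow for that in barley, though the effect I'm drawing on is known from a few wheat cultivars.

Why would the dry plants end up smaller? Hardness may account for a lot, but how much is undecided. Water deficit itself could do it, especially if one genotype empties its pot faster. So could receiving less nitrate along with less solution. My first moves are the same whichever is true, and the uncertainty only limits my claim.

I'll fix one nutrient dose for all pots and use the weights to keep both genotypes drying in step. Above all, I'll plant identically packed spares, let the barley dry them to target, and probe them and their wet counterparts to 50 mm with a 2 mm, 30° cone penetrometer. Low, matching values would let me set hardening aside. A distinct increase would not, given that wheat suffers at 0.75 MPa and possibly below. It still wouldn't tell me what restricts growth.

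Should we want the response to hardness itself, I'll stand sand columns in nutrient solution, with the water table 30 cm below the surface. A 14 cm disc carrying 17 kg from transplanting gives about 0.75 MPa, against 0.2 MPa under foam dummies. I'll compare column and pot ratios one trait at a time, since wheat's cultivar differences in tillering and biomass under load don't carry over to drying. Columns can't divide up the loss in dry pots. For that, my first attempt would be to manipulate strength and matric potential independently.

For now, I'll book the penetrometer, log resistance beside matric potential, and write this up as the mutant's sensitivity to soil drying.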